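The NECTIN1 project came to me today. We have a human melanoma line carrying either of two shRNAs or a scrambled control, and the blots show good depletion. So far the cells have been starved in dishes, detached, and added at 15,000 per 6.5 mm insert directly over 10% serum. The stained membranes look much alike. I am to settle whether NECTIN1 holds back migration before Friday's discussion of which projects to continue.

Those membranes cannot settle it. NECTIN1 works where cells meet, and the scrambled cells were separated, spread thinly and offered serum immediately. They may have behaved like knockdowns simply because they had no junctions.

The repeat therefore needs both crowding and time. With 0.33 cm² of membrane and a target of 120,000 cells/cm², I need about 40,000 washed cells per insert. I'll plate at 8 pm, with no serum, insulin or IGF1 in either chamber. At 8 am I'll move the inserts onto 600 µL of 10% serum medium without disturbing the upper liquid, and at 2 pm I'll fix them, going longer if this line proves slow. Each shRNA count gets divided by that run's scrambled count.

Extra inserts fixed at 8 am will tell me whether α-catenin has reached the control borders and whether anything crossed overnight. I'll also run sparse and freshly plated versions of each group, matching total starvation. If contacts supply the restraint, scrambled counts should climb towards the knockdowns in those arms.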